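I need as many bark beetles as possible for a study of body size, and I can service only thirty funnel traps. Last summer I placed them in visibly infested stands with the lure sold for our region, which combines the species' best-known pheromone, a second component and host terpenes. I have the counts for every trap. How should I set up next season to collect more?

Populations of one beetle species can produce different pheromones, so even a regional lure may be mismatched, and moving traps will not fix that. Obtain or measure your population's emission profile and build a blend from it. Test that blend with and without the best-known component against your present lure, using randomized blocks and identical host terpenes. Then switch your traps to the winner. For eastern spruce beetle, a locally matched blend lacking the classic frontalin can multiply catches severalfold. Your own gain is uncertain until you run the comparison.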